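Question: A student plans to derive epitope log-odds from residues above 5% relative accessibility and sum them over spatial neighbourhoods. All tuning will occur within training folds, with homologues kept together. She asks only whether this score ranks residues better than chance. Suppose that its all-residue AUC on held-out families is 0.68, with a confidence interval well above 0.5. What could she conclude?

Model answer: Memorisation of related antigens is excluded because homologues never straddle folds. She does train on a narrower population than she tests, which can discard useful distinctions. Dropping buried residues weakens the surface-versus-core signal and lowers all-residue AUC, even when exposure is added separately. That would matter if she wanted the best attainable predictor, or were interpreting a failure.

Her question, though, is whether this particular score beats chance, and a handicap cannot undo its success. Whatever another table might achieve, her interval would still lie above 0.5. She can conclude that the score ranks epitope residues above other residues better than chance, and report it with its interval, without rebuilding the table.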